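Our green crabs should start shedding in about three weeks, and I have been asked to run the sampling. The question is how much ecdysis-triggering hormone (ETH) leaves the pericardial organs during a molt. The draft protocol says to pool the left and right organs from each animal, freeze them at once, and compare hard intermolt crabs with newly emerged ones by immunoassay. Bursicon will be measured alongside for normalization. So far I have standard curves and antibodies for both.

The line I must change is "freeze them at once." Someone has to look at each organ first. Most ETH lies on the anterior and posterior bars next to the branchiocardiac veins, and a molting crab's organs are so clear and delicate that those bars can easily stay in the carcass. An incomplete organ may give only about a twentieth of the full amount, which 1 − (after/before) would call 95% depletion. Dividing by bursicon cannot fix that. Like the cardioactive peptide CCAP, it occurs throughout, including the ETH-poor ventral trunks.

While waiting for molts, I can do two jobs. One is whole-mount double labeling for ETH and bursicon, which gives me a dissection map and shows whether they share locations, as a recovery control must. The other is to cut the bars from one organ of several intermolt crabs and compare each with its intact partner. If that gap matches the eventual stage difference, unscored material proves nothing about depletion. I will not use the gap as a correction factor.

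On collection nights, each organ gets its bars checked before pooling. Rejection depends only on anatomy, with a reported tally for each stage, and results will be per complete pair. My baseline should be crabs just about to shed, compared with crabs just out. Spare organs will be stained to see whether terminals persist with their contents gone.

For direct evidence of secretion, I will add tightly staged bleeds. ETH reaches roughly 2 nM shortly before the crab is free and subsides within two hours. I will check HPLC co-elution with synthetic ETH to exclude nonspecific signal. Circulating amount equals concentration times hemolymph volume, so 2 nM requires 2 pmol for every ml. With clearance ignored, this only tells me whether the stores could cover the peak.

A true fall in stores is not established. If I cannot verify the bars, I will report recovered amounts, name stage-dependent tissue loss as a possible cause, and omit percentages.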